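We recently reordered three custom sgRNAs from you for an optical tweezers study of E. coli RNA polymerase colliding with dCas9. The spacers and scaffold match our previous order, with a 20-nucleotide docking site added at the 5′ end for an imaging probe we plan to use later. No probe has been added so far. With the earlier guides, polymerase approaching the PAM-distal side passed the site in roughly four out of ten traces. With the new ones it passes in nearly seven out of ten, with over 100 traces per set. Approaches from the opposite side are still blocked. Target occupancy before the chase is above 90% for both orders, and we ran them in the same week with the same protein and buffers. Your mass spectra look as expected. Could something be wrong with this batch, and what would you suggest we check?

The likeliest cause is the added docking site rather than a faulty batch. Polymerase arriving from the PAM-distal side rezips the DNA bubble and displaces the guide from its 5′ end. An unpaired tail there makes this easier, probably by helping the RNA-DNA hybrid start peeling. Binding and the PAM-proximal block stay intact, as you observe.

How much tail length and structure matter is uncertain, so I'd check the following:

1. Compare one spacer with no extension, the current extension and an unrelated, unstructured one, all synthesised together. Expect both tails to raise passage. Bulk transcription is enough for screening. If the unextended guide also gives more read-through than your old stock, send us both lot numbers so we can investigate synthesis and purity.
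2. Fold each full guide sequence computationally and look for pairing between the extension and the first several spacer bases. A stem could add to the effect, but finding none doesn't clear the tail.
3. Anneal a two- to fivefold excess of unlabelled DNA complementary to just the docking site before loading dCas9. A return towards 40% would implicate the single-stranded tail. No change would be inconclusive, since a duplex may also weaken the block.

For imaging, I'd restore the original 5′ end and move the docking site to the 3′ end, or use a directly labelled guide or dCas9. Recheck passage with the probe bound, since it may alter the barrier, and keep the two existing datasets separate.

If you ever want a stronger PAM-distal block, try a 5′ inverted repeat of five to seven nucleotides that pairs with the displaced DNA strand, bridging the bubble.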